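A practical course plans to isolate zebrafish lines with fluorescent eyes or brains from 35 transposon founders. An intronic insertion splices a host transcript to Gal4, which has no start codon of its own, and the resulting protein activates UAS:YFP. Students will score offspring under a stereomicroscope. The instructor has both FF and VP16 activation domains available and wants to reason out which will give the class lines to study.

The usual choice is Gal4-FF, to avoid toxicity, but that assumes plentiful activator. Here the host gene limits supply, and fusion may reduce activity further. Since expected lines equal founders × traps per founder × fraction visible, weak activation can push the yield to zero. Choose Gal4-VP16, which has caused no evident harm as a trap fusion.

This explanation is inferred, so verify before rearing. Inject each plasmid at about 25 pg, with and without 25 pg of transposase mRNA. Image identically on day three, require dark transposase-free controls, and reject FF if it is dimmer.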